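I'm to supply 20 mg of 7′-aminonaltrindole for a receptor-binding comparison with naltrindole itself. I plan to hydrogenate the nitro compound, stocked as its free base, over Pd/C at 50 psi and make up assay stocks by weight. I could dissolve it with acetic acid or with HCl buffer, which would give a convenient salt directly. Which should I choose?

I'm treating one ingredient as a mere solubiliser while putting it beside an active catalyst and a molecule with several sensitive sites. Conditions picked for one transformation can perform others, and the results then inherit the intended compound's name. Protein chemists meet this when a label meant only to tag sulfur groups turns linked subunits into single ones, probably by cutting a weak sulfur bridge.

My equivalent of that labelling is the reduction. If it alters the scaffold, my stocks will hold less of the right amine than their weight implies, and we might attribute another compound's affinity to the amino group.

There is a specific reason to distrust HCl here. Even under hydrogen, it can leave this amine monochlorinated, probably on the phenol ring, though the evidence is sparse and the mechanism unknown. I'll use acetic acid and keep to the free base, since a hydrochloride would bring chloride back. If we ever use an HCl batch, I'll check by positive-ion LC-MS for the +34 Da product, at 464.17 and 466.17 in a 3:1 ratio, before putting any impurity down to over-reduction.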